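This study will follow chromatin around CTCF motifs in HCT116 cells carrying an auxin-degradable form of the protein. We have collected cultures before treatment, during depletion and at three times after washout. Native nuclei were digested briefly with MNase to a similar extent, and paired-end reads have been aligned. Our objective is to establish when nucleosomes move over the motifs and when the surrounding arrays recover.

**Size classes.** The primary nucleosome profile will use 162–188 bp fragments, which retain linker DNA. Fragments of 122–137 bp will form a separate central readout. We will exclude 138–161 bp, including canonical 147 bp cores. Occupied sites can release nearly nucleosome-sized DNA, so a 130–200 bp selection could make returning CTCF look like a lingering nucleosome.

**Calibration.** These limits come from one protocol, and findings elsewhere are mixed. We will plot length against midpoint offset in untreated cells, place the nucleosome minimum beyond the central cluster, and fix the windows for all times.

**Profiles.** Midpoint counts in 10 bp bins will be smoothed across three bins and divided by their regional mean. Sites will be clustered by untreated central signal and followed in those groups.

**Interpretation.** Claims of CTCF departure or return will require CTCF ChIP at each time. Before assigning the central particle, we will compare H3 ChIP after light and heavier digestion, with a decline suggesting fragile nucleosomes. A gap in the long fragments will not by itself be reported as nucleosome-free.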